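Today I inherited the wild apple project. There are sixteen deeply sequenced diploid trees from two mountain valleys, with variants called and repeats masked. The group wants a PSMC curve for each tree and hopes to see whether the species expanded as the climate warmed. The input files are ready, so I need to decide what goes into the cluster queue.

An expansion is just what one inflated interval would imitate. My reflex is to split the first interval everywhere, but that could give a clean tree a false peak while curing its neighbor. Being the same species does not guarantee the same response.

So I need 48 runs, identical apart from `-p`: every tree gets `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Without the first, I couldn't recognize damage done by splitting.

For each tree, I'll keep the run whose worst isolated recent spike is smallest, measured as its height over its higher neighbor's. Three clean runs mean I keep unsplit. A spike in all three means that period stays unresolved. Broad rises carry no penalty, and our hopes get no vote.

Then I'll check agreement in older history and within valleys, bootstrap each selection, and document the choices alongside the rejected curves. Valley differences must hold under one shared pattern too.

I can't assume smoothest means correct, so SMC++ goes on the list. If the warming falls within about a thousand apple generations, PSMC cannot answer that question.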